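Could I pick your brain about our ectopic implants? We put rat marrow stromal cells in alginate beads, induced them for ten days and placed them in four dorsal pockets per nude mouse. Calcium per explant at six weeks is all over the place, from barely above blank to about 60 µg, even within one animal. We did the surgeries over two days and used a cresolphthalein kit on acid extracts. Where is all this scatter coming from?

My first suspect is how much living, mineralising material each pocket received and gave back, since variation within one mouse argues against host differences. Beads vary in cell load, fragment and migrate. Keep the suspension mixed while casting, pool and randomise the beads, implant equal numbers and count them at recovery.

Next is the alginate itself, which carries crosslinking calcium and can calcify without cells. Standardise gelling and washes, and include cell-free beads and implantation-day samples to see how much of that 60 µg is background.

Pocket position and time awaiting surgery could also affect survival. Plot your existing values by position, day and implantation order. If a pattern appears, rotate groups among pockets and keep beads in the incubator until needed.

The assay is quickest to exclude, so start there. Rerun high and low extracts at two dilutions with a calcium spike and acid-matched standards, because excess acid suppresses the cresolphthalein colour. Re-extract any saved residues, homogenised, overnight in 0.5 M HCl. Poor spike recovery means interference, while substantial calcium in the second extract means incomplete extraction.

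If those checks pass, the scatter is in the explants. Next time, micro-CT them before extraction, reserve some for histology, and analyse with mouse as a random effect. Harvest a few at two to three weeks too, since without BMP-2 the mineral in precultured gels can resorb by six weeks, though alginate may differ. If calcium falls between harvests, finish earlier or add BMP-2 at implantation. If cell-free beads calcify just as much as seeded ones, switch to an HA/TCP carrier and measure bone histologically.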